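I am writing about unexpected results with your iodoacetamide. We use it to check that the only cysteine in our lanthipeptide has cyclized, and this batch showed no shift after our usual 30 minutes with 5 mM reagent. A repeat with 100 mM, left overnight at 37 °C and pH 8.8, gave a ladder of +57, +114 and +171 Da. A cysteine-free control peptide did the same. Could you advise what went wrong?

The reagent is most likely fine, and your first result was probably correct: a cyclized cysteine has no free thiol, so it gives no shift.

The ladder comes from overalkylation. At 100 mM, pH 8.8 and 37 °C overnight, iodoacetamide also modifies the N-terminus, lysine, histidine and methionine, adding 57 Da each time. Your cysteine-free control shows that these additions need no thiol, so they are not evidence of incomplete cyclization.

To confirm the original result, I would repeat the mild assay with a positive control:

- Treat 10 to 50 µM peptide with 1 mM TCEP for 20 minutes at room temperature in 50 mM HEPES or ammonium bicarbonate, pH 7.5 to 8. Avoid DTT and mercaptoethanol, which add to dehydro residues.
- Add freshly dissolved iodoacetamide to 5 mM and incubate for 30 minutes at room temperature in the dark.
- Run the unmodified precursor, or another peptide with one free cysteine, and your cysteine-free control alongside.
- Acidify with formic acid, then desalt or inject promptly.

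If the positive control gains 57.02 Da and the other two are unchanged, the assay works and supports cyclization. Otherwise, the pattern tells you what to fix:

- If your peptide now shifts, some cysteine was uncyclized and probably masked as a disulfide. Keep the reduction step, and check the untreated sample for a dimer or a glutathione adduct (+305.07 Da).
- If the positive control does not shift, check the final pH, since TCEP hydrochloride and residual TFA can overwhelm the buffer. If the pH is right, try another bottle of iodoacetamide.

Should you suspect a buried thiol, repeat the assay in 6 M guanidine hydrochloride, or cross-check with 5 mM N-ethylmaleimide at pH 6.5 to 7 (+125.05 Da per thiol). Suppressed MS/MS fragmentation within the expected ring would provide independent support.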